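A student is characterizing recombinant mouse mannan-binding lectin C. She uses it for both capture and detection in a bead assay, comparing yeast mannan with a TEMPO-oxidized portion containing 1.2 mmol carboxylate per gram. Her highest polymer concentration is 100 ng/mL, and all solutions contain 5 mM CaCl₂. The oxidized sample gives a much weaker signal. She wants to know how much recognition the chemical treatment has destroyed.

The measured gap between a neutral mannan and its carboxylated form can depend on calcium concentration. With the human lectin, 5 mM can exaggerate that gap, while 30 mM and above can close part of it.

**Question 1. Doesn't her large calcium excess rule this out?**

No. Multiplying 0.0001 g/L by 1.2 mmol/g gives 0.12 µM carboxylate, which excludes only bulk depletion. Local calcium association, charge screening or altered conformation could still matter. The evidence covers one lectin and one mannan type, so she must test the mouse protein directly.

**Question 2. What should she run?**

She should prepare 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4, with 5, 30 and 100 mM CaCl₂. Each level must be maintained during capture, washing and detection. In every buffer, she titrates both polymers twofold from 100 ng/mL to well below 3 ng/mL, because native mannan can saturate early. She includes blanks for each level and confirms that EDTA in excess of calcium abolishes binding.

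She also compares 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl. These have equal ionic strength, so equal recovery would suggest general screening.

**Question 3. How does she identify the lasting loss?**

She chooses an unsaturated, blank-corrected signal and calculates, in each buffer:

R = oxidized concentration giving that signal ÷ native concentration giving that signal.

If R falls while the native curve stays put, some of the deficit depends on the buffer. She compares the polymers at the lowest calcium level where R plateaus, adding levels if necessary, and reports the entire series. Only that residual gap is beyond calcium's reach.

R combines capture and detection, so it is not affinity per residue. Blaming fragmentation requires a molar mass check by size-exclusion chromatography with light scattering, and physiological claims require measurements near 1.2 mM free calcium.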